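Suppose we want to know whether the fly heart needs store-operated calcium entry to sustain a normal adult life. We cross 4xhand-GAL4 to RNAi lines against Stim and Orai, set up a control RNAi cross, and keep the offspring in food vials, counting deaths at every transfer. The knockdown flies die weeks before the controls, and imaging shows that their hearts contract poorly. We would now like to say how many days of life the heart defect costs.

Remove both wings from every fly, knockdown and control, on the day it ecloses, and measure the deficit in those animals. This knockdown also blisters and tears the wings, probably because hand is expressed in the wing hearts, the little pumps that move hemolymph through them. Damaged wings may catch in food or on vial walls. Your control has healthy wings, so it cannot cancel that hazard. For Stim or Orai, expect intact flies to exaggerate the deficit roughly 2.5-fold.

Begin by collecting adults daily and counting age from eclosion, since knockdown can delay emergence by about a day. Separate the sexes and record wing damage by genotype. Resist keeping only the normal-looking flies, because you could be selecting for weak knockdown.

That same day, under brief CO₂, cut near each hinge with fine spring scissors, sparing the thorax, legs and halteres. Give all genotypes equal anesthesia and handling. After recovery, keep up to ten flies per vial at 25 °C. Every three days, count deaths, note stuck flies and supply fresh food.

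Run at least three independent cohorts of about 30 per genotype, adding more if they vary widely. For each cohort, draw Kaplan–Meier curves and subtract the wingless knockdown median from the wingless control median. Keep winged groups alongside, because their deficit minus the wingless deficit estimates what the wings contribute.

Then repeat with tinC-GAL4, which spares the wings and should roughly agree with your clipped result. Compare contractility too. If the driver with the milder heart defect kills sooner, suspect something outside the heart.

The evidence is limited to males and two related genes, and neither wing heart failure nor trapping has been directly demonstrated, so measure your own inflation. Clipping cannot exclude other tissues expressing the driver. It is probably unnecessary when wings are normal, and unsuitable when flight or courtship matters.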